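A mouse's eyelid need only close by a tenth to count as a learned blink. Random twitches clear that bar too, and they make up more of a poor learner's record, so its timing looks erratic. A measure of when the animal responds has absorbed how strongly it responds. Any index with such a hidden ingredient can single out the wrong group.

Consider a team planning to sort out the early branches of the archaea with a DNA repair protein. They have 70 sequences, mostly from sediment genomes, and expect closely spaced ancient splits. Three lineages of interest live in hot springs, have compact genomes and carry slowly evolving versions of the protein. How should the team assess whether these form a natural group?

Once again, the groups differ in a quantity that could seep into the verdict and be mistaken for it. Statistical support corresponds to the timing score, and evolutionary pace to blink size. The team might infer a single hot-spring ancestor from a shared failure to change.

Biologists suspect that the least altered sequences can form convincing but false groups, left behind with their ancestral features when faster relatives are drawn together. Whether that happens in these archaea needs checking. Blink size can be read straight from a recording, but branch lengths come from the very tree in doubt, so pace needs separate measures.

One is the number of changes unique to each sequence at otherwise constant positions. Another is how often each branch attracts 100 random sequences, added singly using parsimony, which seeks the tree with fewest changes. The team should discard branches attracting five or more and repeat for roughly four rounds. If the trio stays lowest on both measures, it may still be real, but needs backing from other genes or shared insertions.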